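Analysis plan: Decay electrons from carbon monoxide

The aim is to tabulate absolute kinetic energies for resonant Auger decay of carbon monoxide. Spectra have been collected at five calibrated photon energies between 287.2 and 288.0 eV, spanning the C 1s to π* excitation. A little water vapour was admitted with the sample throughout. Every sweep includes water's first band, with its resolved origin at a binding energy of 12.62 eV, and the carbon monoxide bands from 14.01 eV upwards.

We will calibrate on the water origin. A vibrational origin becomes doubtful when its own molecule is core-excited, because nuclear motion before decay can reshape the band and hide it. That would call for selecting the band with the most stable envelope. Water, however, has no carbon, and its core excitations lie above 530 eV. At our photon energies it undergoes direct ionisation, so its origin keeps its normal appearance. It also lies clear of the sample's bands.

For each spectrum, we will fit the water origin with a local background to obtain KE_water. We will calculate Δ = (hν − 12.62 eV) − KE_water and add it to the full kinetic energy axis. Both gases share the same volume and sweep, so this correction also applies to carbon monoxide, however its envelopes change. No ranking of bands is required.

We will inspect Δ against photon energy and acquisition order for drift. Reported uncertainties will include the photon energy, the water reference value and the fitted position.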